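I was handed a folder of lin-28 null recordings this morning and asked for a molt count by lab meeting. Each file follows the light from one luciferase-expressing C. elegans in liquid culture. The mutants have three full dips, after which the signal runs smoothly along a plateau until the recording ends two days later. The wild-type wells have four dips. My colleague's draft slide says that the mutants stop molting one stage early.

Could I be missing an attempted fourth molt? That would worry me if a steep rise stood in for the next dip, because such a rise can mark unshed pharyngeal cuticle. I would then need to inspect heads from the assay wells, as agar-grown worms can look normal. But these traces stay smooth for two days, ample time for even a slow stage, with no surge or partial dip to explain. Counting dips is appropriate here. I'll report three completed molts followed by clean cessation, and the slide can stand.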